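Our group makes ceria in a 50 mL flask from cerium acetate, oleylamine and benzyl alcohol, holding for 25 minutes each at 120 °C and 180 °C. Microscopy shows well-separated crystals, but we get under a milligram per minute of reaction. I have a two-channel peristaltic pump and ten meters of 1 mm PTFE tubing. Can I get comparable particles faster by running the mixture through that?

Rates like yours arise because each small flask charge sits through lengthy holds. Flow can be about twentyfold faster, but your mixture alone will block the tube. Use the second channel for water, teeing 1.5 mL/min into 2 mL/min of precursor upstream of both baths. Deliberately let it boil, with no pressure regulator and a secured, vented outlet behind a hood shield. Steam probably keeps the channel clear by pushing droplets along, though this is unproven. Check by microscopy, expecting uniform single crystals of similar shape and about twice the diameter.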